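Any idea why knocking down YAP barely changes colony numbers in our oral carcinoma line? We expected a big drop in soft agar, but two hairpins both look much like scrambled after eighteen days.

My best bet is that too much YAP remains, either because the knockdown is partial or because cells that escape it form the colonies. Blot for YAP at seeding and in cells kept for eighteen days under the same selection conditions, and check CTGF and CYR61 by qPCR. If YAP persists or returns, use freshly selected cells with stronger hairpins, or move to CRISPRi.

If YAP is well down but those targets aren't, compensation by TAZ is the next suspect. Compare scrambled, YAP, TAZ and double knockdowns, since a drop only in the double would point to redundancy. A TEAD inhibitor makes a useful independent check, provided the targets fall.

The readout could also be hiding an effect, because slower growth can give smaller colonies without giving fewer. Measure diameters on your existing plates or images first, as that costs you nothing. If the wells are crowded or started with clumps, repeat with strained cells at around 2,500 and 5,000 per well of a six-well plate.

If the double knockdown suppresses the targets and still changes neither size nor number, this line probably doesn't need YAP or TAZ much in agar. I'd then try an oral line with YAP1 amplification or strong YAP1 dependency in DepMap.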